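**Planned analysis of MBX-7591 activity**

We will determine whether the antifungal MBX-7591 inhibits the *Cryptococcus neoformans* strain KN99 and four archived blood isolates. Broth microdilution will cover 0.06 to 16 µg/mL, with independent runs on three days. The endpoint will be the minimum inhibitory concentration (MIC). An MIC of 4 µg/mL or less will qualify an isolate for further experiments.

Incubation atmosphere will be a planned factor. Standard air incubation misses the activity of MBX-7591 against *C. neoformans* in broth, where the MIC under 5% CO2 is near 2 µg/mL. With our threshold, air alone could exclude isolates that the compound inhibits.

For every isolate and run, one suspension will inoculate an air plate and a 5% CO2 plate at 1,000 cells/mL, 200 µL per well. The medium will be RPMI 1640 with 165 mM MOPS at pH 7, without fatty acid supplements. Plates will spend 72 hours at 35°C under gas-permeable covers.

The MIC will be the lowest concentration lacking visible growth, relative to same-atmosphere controls. Pairs with weak control growth will not be scored, and pH drift will prompt a repeat in pH-matched medium.

Because the effect need not hold in every isolate, each will be analyzed separately and both its MICs tabulated. A consistent reduction of fourfold or more will count as a CO2 effect, and values within twofold as agreement. Isolates meeting the threshold in either atmosphere will advance.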